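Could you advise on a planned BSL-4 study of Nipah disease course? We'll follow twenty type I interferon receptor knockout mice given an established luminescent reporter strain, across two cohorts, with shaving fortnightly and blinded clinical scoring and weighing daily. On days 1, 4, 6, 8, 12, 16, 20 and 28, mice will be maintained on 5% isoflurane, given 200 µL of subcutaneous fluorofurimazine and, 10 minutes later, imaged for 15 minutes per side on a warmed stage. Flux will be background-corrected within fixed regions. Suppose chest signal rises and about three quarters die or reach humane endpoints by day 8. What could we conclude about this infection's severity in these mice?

Let's follow a mouse to the final death count and mark the ways it could get there. Shaving, injection and brief, light anaesthesia would rarely kill it. Here, though, we maintain 5% isoflurane through a ten-minute wait and at least two fifteen-minute views, roughly forty minutes, up to four times by day 8.

That is an induction concentration, around three times the usual 1.5 to 2% for maintenance. Sustained that long, it profoundly depresses breathing and blood pressure and can kill healthy mice. Warming doesn't prevent this, and infected lungs leave less reserve. Survivors may lose weight or recover poorly, so the anaesthetic feeds into humane endpoints too.

Now we follow the light. Substrate must travel through the circulation and react with oxygen at the reporter, so deep anaesthesia can distort flux. A rising chest signal still supports increasing infection there, but cannot tell us why an animal died.

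We couldn't attribute the 75% to Nipah alone, because anaesthetic overdose would probably contribute substantially, with losses possible from day 1. Before starting, we should agree monitored maintenance at about 1.5 to 2% with the veterinarian, shorten sessions, and include uninfected imaged and infected unimaged controls.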